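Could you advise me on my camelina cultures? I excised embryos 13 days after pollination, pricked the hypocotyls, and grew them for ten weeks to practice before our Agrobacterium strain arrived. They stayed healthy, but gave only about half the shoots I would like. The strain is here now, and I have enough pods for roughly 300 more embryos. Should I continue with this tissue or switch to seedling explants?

Keep the embryos until you have seen them pricked and inoculated together. It is natural to treat a clean practice run as the ceiling, but in this tissue inoculation after wounding can raise shoot numbers twofold or more, which could close your gap. Trying the strain on unwounded embryos would probably show no benefit.

Divide your material into five treatments, each with three dishes of 20: untreated, bacteria only, pricking only, pricking plus bacteria, and pricking plus mock inoculation. After three days of pre-culture, give the wounded groups three to five pricks with a 0.3 mm needle, immediately before any inoculation. Co-cultivate for two days at 21°C in darkness, then grow for ten weeks with 150 mg/L Timentin. Leave out hygromycin.

Calculate shoots per starting embryo for each dish, and decide from the pricking-plus-bacteria group. The boost is not well established across lines, so check it against your pricked controls. The mock will indicate whether handling and medium explain it. Assess transgenic recovery separately, since you cannot assume the same gain under selection.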